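An enzymologist would naturally assume that mutating one site spares a distant one. Yet in some enzymes that load isoleucine onto transfer RNA, disabling proofreading also slows loading severalfold. Nobody knows why, and the effect varies between species.

Similarly, a mutation used to stop the viral protein Rev from associating with itself also disturbs its nuclear location. RNA export then fails even for transcripts needing little self-association. In both cases, two losses are easily booked as one.

Exercise.

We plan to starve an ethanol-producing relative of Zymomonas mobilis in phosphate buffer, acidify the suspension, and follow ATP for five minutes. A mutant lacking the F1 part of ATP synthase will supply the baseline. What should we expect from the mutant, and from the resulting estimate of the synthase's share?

Solution. F1 is the intended target, like proofreading or self-association. The rest of ATP metabolism, like loading or location, is merely presumed intact. A flat trace is plausible, but the resulting share, nearly 100%, could be inflated.

In Z. mobilis itself, the starved F1 deletion also makes little ATP from glucose, while a deletion of the FO channel uses glucose normally and retains some acid response. Both findings are unexplained, so in a relative they justify only suspicion.

Test both deletions and wild type, giving separate portions of each starved suspension acid, a mock addition or 5 mM glucose. A usable mutant should match wild type on glucose. Let that decide which mock-corrected acid trace, if either, you subtract.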